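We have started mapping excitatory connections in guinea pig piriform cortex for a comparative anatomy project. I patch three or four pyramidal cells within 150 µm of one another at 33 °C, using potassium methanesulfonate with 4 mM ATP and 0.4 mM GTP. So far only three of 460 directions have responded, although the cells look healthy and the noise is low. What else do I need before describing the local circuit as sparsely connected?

You need to show that the recording is not concealing connections. Between rat CA3 pyramidal cells, ordinary patching can give 1% or less where nucleotide-free pipettes or voltage imaging give 4–5%. ATP and GTP spilled on approach may suppress transmission in advance, leaving recordings that look perfect. The evidence is thin, the mechanism is unproven, and strong masking may not occur everywhere. Your cortex may really be sparse, so test it directly and do not import a CA3 correction.

1. Give priority to comparing your internal with an ATP/GTP-free version. Interleave them in separate slices, holding age, temperature, subregion and soma spacing constant. About 500 directions each can distinguish 1% from 4%, and smaller differences need more. Keep pressure and repeated approaches to a minimum, and follow rundown.
2. Work out the connected fraction of tested directions under each solution and the ratio of those fractions. Use intervals that treat animals as clusters. A clear increase without nucleotides points to masking, while a wide interval leaves the question open.
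3. Reconstruct filled cells before blaming the slice. If apparently unconnected cells often make axon-to-dendrite contacts, cut axons are an unlikely explanation.
4. If you can express a soma-targeted voltage indicator sparsely, image at 1 kHz, using room temperature to help detect spikes. Admit cells as sources or targets only if they fire at least ten spontaneous spikes. Make spike-triggered averages of each target, normalised to its own spike height.
5. Score responses with an onset within about 2 ms, a quick rise and a slow decay. Exclude noisy directions and optical cross-talk, likeliest within 50 µm, from both the connections and the total. Verify that unconnected neighbours show nothing and that AMPA receptor blockade removes the responses. Some weak synapses will be missed.

Until those controls are done, write that you detected three connections in 460 directions and specify the internal solution.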